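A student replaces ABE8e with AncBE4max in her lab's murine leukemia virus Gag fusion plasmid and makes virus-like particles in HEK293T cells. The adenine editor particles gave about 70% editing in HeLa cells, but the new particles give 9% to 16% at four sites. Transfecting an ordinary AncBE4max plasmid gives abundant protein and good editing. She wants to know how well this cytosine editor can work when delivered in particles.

**1. Do her controls show that the particles carry enough editor?**

No. Gag and editor are translated as one protein, so native viral Gag codons can restrict an editor that expresses well alone. ABE8e is fast enough that it may succeed despite poor loading.

**2. What should she build and measure?**

She should order the fusion's Gag with human-optimized codons, preserving its amino acids, the rest of the fusion and the Gag-Pol helper. She should then produce both versions in parallel, measure Cas9 and p30 by ELISA, and compare editor-to-p30 ratios to separate loading from particle yield. Dose curves come next, followed by a matched-dose comparison paired by site. Cargo may roughly double, although editing gains vary and the evidence covers only one editor in two cell lines.

**3. How should she read the outcome?**

If cargo and editing both rise, supply was limiting. Unchanged cargo calls for checking fusion expression and titrating the fusion-to-helper ratio. More cargo without more editing points toward guide loading, cargo release, uracil repair or the deaminase.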